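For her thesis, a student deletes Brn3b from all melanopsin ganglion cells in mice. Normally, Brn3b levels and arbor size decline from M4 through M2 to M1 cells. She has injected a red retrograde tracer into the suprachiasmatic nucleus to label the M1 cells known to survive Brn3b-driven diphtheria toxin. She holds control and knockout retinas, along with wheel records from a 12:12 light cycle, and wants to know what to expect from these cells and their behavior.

Measure Brn3b mRNA in traced control cells first, using background-subtracted in situ fluorescence checked against knockouts.

1. Why is survival insufficient evidence of absence? Weak expression may yield sublethal toxin yet enough Brn3b to shape cells.

2. What should deletion do if they express it? Their already small somas and arbors should shrink further, in the same direction as M2 and M4 cells.

3. What should the wheel records show? Entrainment should persist but weaken, with more variable onsets and a larger light-phase share of activity. Evidence is limited, so estimate magnitude from pilot records.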